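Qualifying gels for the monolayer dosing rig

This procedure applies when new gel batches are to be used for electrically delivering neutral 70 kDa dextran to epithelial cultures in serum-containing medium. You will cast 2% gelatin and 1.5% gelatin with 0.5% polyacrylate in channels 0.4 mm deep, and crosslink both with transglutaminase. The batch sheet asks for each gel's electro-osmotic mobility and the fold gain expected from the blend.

Apparent mobility in these gels depends on the size of the tracer. Compared with 3 kDa dextran, 70 kDa dextran is about half as mobile in gelatin and about 1.5 times as mobile in the blend.

1. Use 70 kDa Texas Red dextran at 100 µM, because a small tracer alone can understate the gain about threefold.
2. Run 3 kDa dextran beside it. Results differ between labs, so verify the size dependence here before sharing a ratio across sizes.
3. Test both for residual charge, since electrophoresis would distort the reading.
4. Use complete medium, because saline nearly doubles mobility in gelatin.
5. Measure resistance R and set current I so that IR/L is about 1 V/mm for channel length L. Recheck R during long runs, since drift changes the field E.
6. Follow the front for equal field-on and field-off times to correct for diffusion. Average (v_on − v_off)/E over at least three channels per gel.
7. Record each size separately as tracer transport, and enter the 70 kDa ratio as the batch's gain.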